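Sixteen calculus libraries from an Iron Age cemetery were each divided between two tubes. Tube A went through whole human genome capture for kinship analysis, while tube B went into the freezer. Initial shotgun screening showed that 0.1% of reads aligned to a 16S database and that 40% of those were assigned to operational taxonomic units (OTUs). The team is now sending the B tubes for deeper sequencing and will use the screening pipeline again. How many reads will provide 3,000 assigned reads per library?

A read must pass two filters to enter the profile. Of T sequenced reads, a fraction f aligns to the 16S database, giving N = T × f. A fraction p of these then meets the stricter requirements of OTU picking, giving A = T × f × p.

Using screening values for f and p assumes that the new run samples the same population of molecules. Whole human genome capture can break that assumption, roughly halving assignment in calculus without lowering f. Captured material therefore needs an extra factor r, the captured assignment rate divided by the shotgun rate.

Here the sequencer will receive the B tubes, which never met the baits. They hold the same mixture that was screened, so no extra factor belongs in the equation and ordinary scaling applies:

T = A / (f × p) = 3,000 / (0.001 × 0.4) = 7,500,000.

The team should order about 7.5 million reads per library, plus its usual margin for duplicates and sample variation, and confirm the assigned counts before rarefying.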